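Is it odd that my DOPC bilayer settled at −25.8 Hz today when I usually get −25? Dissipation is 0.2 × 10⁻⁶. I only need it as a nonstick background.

No, that's a normal value. Good DOPC bilayers on silica usually land between about −24 and −27 Hz, and a dissipation of 0.2 × 10⁻⁶ says there are very few intact vesicles left. A difference of 0.8 Hz can easily come from the sensor or a little baseline drift.

Rinse with your running buffer until the trace is flat for five to ten minutes, take that as your new zero and carry on. Keep air out of the lines when you swap vials, because a passing bubble will strip the bilayer.

If you'd like proof that it's nonstick, flow BSA at 0.1 mg/mL for ten minutes. It should leave no more than about 1 Hz after rinsing.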